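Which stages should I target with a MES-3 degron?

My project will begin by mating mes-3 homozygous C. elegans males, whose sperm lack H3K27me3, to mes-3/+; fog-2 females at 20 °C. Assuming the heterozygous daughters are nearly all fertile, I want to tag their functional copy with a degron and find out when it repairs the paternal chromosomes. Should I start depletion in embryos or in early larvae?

Hold off on choosing a stage, because fertile daughters from that mating wouldn't establish that their own MES-3 repairs anything. When the mother is mes-3/+; fem-2(ts), around 75% of heterozygous daughters from homozygous fathers are sterile despite their functional copy. That outcome is said to depend on both of her mutations. Your design changes the feminizing mutation and the temperature, so it might never expose the defect.

First run the established cross next to yours as a positive control. Transfer mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s from 15 °C to 24 °C, and use their green, feminized progeny as mothers. Give your fog-2 mothers the same warm upbringing and mate them at the same age. Pair each kind separately with first-generation homozygous males and with heterozygous males, both from the fem-2 stock at 15 °C. Raise every brood at 15 °C and compare fathers within each offspring genotype.

Keep fog-2 if it too yields high sterility only with homozygous fathers, and otherwise move to fem-2. Do these matings before ordering any degron reagents.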